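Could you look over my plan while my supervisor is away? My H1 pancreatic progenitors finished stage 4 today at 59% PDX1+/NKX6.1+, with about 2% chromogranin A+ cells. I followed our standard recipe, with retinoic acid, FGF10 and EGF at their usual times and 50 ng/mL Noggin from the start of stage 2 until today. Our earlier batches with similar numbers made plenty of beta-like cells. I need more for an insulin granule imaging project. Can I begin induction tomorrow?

Yes, begin tomorrow. I would question a good double-positive percentage if the cells had been patterned without a BMP inhibitor, because such progenitors can co-express intestinal genes like CDX2 and make very few endocrine cells. Yours had Noggin continuously through stages 2–4, and they match productive batches from the same line and recipe. You can take the 59% at face value without further staining. Check that the cultures look healthy, switch to your normal induction medium, and reserve a well for the customary C-peptide/NKX6.1 count before you image.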